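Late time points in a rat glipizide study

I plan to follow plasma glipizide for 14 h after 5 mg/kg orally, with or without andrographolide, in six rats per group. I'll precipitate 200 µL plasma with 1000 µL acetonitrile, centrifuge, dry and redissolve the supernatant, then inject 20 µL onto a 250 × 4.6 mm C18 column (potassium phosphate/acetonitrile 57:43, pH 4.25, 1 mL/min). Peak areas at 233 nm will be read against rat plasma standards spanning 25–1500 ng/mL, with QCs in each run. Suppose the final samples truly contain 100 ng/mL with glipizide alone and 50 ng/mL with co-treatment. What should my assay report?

Protein precipitation leaves some plasma components that absorb at 233 nm, so could they inflate these small peaks? They would have to elute with glipizide, whereas most polar material leaves a C18 column much earlier. Your standards are also made in rat plasma, so any consistent background enters the calibration intercept, and substantial interference would show in the 25 ng/mL standard and low QCs. Nothing here suggests an extra peak peculiar to the study samples, and your concentrations are two and four times the lowest standard.

The assay should report about 100 ng/mL with glipizide alone and 50 ng/mL with co-treatment, each within roughly 15%, preserving the twofold difference.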